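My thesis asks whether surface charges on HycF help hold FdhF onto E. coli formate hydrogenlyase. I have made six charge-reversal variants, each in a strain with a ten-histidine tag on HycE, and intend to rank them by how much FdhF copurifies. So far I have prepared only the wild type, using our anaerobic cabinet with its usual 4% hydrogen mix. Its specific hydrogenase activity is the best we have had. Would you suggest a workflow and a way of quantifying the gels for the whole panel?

Run the whole panel in air, beginning with a fresh wild-type control. In your cabinet even the wild type is likely to lose virtually all its FdhF, leaving you to rank seven values near zero. Good hydrogenase activity offers no reassurance, because it survives the loss of that subunit.

Grow every strain fermentatively under matching conditions. On the open bench, lyse 10–20 g of cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, by either pressure or sonication. Clarify for 15 minutes at 4,000g, then harvest membranes for one hour at 100,000g. Give them one hour in 0.5% LMNG, and carry 0.005% through the remaining buffers.

Apply the extract to nickel resin in 50 mM imidazole, wash at that concentration, and look for elution across roughly 70–300 mM. Follow with imidazole-free gel filtration. Of the two major species, you want the one that emerges first, since the other has no HycC or HycD.

For the wild type, establish that an 80 kDa band follows the Hyc subunits through the column, and have it identified by mass spectrometry. It will be substoichiometric. Make sure there is enough to measure a decrease before spending the variant cells.

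Then pool equivalent fractions for each variant, keeping time in air constant. Divide the FdhF band intensity by that of HycE within the stain's linear range, and normalize to wild type using independent preparations. Check that HycF is still incorporated and that lysate FdhF levels are similar, so that failed assembly or expression does not pass for weaker binding.

Your ranking will apply to the air-exposed complex. Expect around a twentieth of the usual hydrogen-uptake activity, and judge catalysis with anaerobic material. The idea that reduction of HycF weakens an electrostatic attraction to FdhF remains a hypothesis, so do not assume it when interpreting the variants.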